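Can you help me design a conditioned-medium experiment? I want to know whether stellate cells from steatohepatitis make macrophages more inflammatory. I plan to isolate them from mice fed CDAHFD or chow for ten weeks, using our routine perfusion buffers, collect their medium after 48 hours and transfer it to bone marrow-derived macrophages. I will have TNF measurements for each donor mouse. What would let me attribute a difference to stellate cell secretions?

Start with the isolation, because bacteria can trigger TNF themselves. Antibiotic-free CDAHFD preparations are consistently contaminated while equally carefully handled chow preparations stay clean, which could mimic your hoped-for result. That pattern is known from a single facility, with the bacteria's origin unsettled.

Reduce it by putting penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in all buffers following the EGTA flush, for both donor groups. This cannot guarantee sterility, so examine the cells after isolation and daily, and transfer no medium from visibly contaminated wells.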